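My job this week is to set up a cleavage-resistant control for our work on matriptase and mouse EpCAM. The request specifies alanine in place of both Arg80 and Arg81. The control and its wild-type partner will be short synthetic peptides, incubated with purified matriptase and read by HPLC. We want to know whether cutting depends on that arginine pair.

Those substitutions would worry me in a knock-in mouse, where R80A/R81A gives a null-like animal despite normal-looking protein. There I would change Arg80 alone. But these are peptides in a tube, with no gut barrier to maintain. The control only has to resist the enzyme, and removing both arginines suits a question about the pair. I'll order the double-alanine peptide as specified and run it beside wild type under identical conditions, with a no-enzyme sample of each.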